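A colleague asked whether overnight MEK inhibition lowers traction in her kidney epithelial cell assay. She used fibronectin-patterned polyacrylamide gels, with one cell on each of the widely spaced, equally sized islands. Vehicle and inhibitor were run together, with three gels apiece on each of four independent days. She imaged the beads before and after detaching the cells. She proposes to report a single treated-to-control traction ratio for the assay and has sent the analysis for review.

A hasty claim that an inhibitor lowers traction can have the wrong sign when it is carried from one state of an epithelial sheet to another. Control traction can decline nearly threefold between about 80% coverage and closure while treated cells stay level. How widely this happens is uncertain, but a general claim about sheets calls for testing both treatments in both states.

Here, however, each island holds one cell. There are no neighbors and no sheet to close, so confluence cannot shift the control baseline. Her question concerns this assay, and her two-group comparison answers it. She should proceed as planned.

1. Apply the same inclusion rules to both groups, keeping living, attached cells with usable bead images.
2. Correct stage drift and reconstruct traction with identical settings throughout. Use bare regions far from the islands to confirm that bead displacements under cells exceed noise.
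3. For each cell, calculate T = sqrt(mean(tx² + ty²)) over its footprint, where tx and ty are the two traction components.
4. Average cells within each gel, then gels within each day and treatment. The four days are the independent replicates.
5. Calculate E = ln(T_inhibitor / T_vehicle) for each day. The 95% confidence interval is the mean of E plus or minus 3.18 times its standard error, using the t distribution with three degrees of freedom.
6. Exponentiate the mean and both limits to obtain the ratio and its interval. Show the paired absolute tractions beside it.

If the whole interval lies below one, she can conclude that the inhibitor lowers traction in single cells on these islands. That wording names the state she measured, and no additional coverage conditions are needed to support it.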